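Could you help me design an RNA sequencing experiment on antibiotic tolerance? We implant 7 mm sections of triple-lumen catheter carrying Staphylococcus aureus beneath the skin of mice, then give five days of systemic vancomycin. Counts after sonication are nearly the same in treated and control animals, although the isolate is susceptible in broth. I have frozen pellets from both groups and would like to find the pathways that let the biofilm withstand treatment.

Before sequencing, establish that these bacteria actually met the drug. Implanted sections have nothing flowing through them, and host tissue and immune cells can stop up all three channels. Your pellets could consist largely of sheltered cells whose transcripts would say little about surviving vancomycin.

1. Slice fresh sections along their long axis before adding bacteria. Confirm that all three channels are exposed, and keep the sizes uniform.
2. Insert them with the opened channels downward, touching the tissue bed, and make sure they stay that way as you close.
3. Run these alongside unsliced sections, giving vehicle or vancomycin for each shape. Support for opening the tubing is still thin, and this checks whether it matters in your hands.
4. Note plugging and position at harvest. Average log10 CFU per mouse, then subtract the treated mean from the vehicle mean for each shape.

If a response appears only after opening, poor access probably explains your original result. If bacteria persist on exposed surfaces despite adequate dosing, tolerance becomes more credible. In either case, collect your RNA from opened sections.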